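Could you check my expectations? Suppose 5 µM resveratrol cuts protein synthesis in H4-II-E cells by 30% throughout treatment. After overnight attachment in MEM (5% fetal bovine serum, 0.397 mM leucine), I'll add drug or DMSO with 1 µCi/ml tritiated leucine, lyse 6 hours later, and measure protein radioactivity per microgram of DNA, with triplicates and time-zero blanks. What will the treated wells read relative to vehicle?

Let's write the readout as label incorporated, times the fraction retained, divided by DNA. Synthesis gives us a treated-to-vehicle ratio of 0.70, so we need to ask whether the other terms cancel.

We start with retention, because six hours of labelling measures synthesis minus breakdown of the new protein. If we take a rough bulk degradation rate of 2% per hour, and the average labelled molecule is three hours old at lysis, we lose about 6%. Equal losses cancel. Even if resveratrol doubled that rate, we would lose about 11%, moving our ratio only to about 0.66. Short-lived proteins turn over faster, but they do so in both groups, and we have no reason to expect a large selective change. Breakdown is therefore unlikely to dominate.

Next we ask whether a count represents the same amount of leucine in both groups. Extra proteolysis could dilute the intracellular label, but 0.397 mM external leucine exchanges rapidly with that pool and buffers it. The cells consume only a small share of the supply in six hours, so specific activity should stay closely matched.

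Finally we look at the denominator, since resveratrol can slow DNA replication. With a doubling time of roughly a day, vehicle DNA rises about 19% in six hours. An immediate, complete replication block could lift our ratio to about 0.83 at most, but that is an extreme assumption at 5 µM. Partial slowing would add a few points, and the raw DNA values will show us whether it happened.

After subtracting the time-zero blanks, we should expect treated wells to read about 70% of vehicle in radioactivity per microgram of DNA, give or take a few points. If vehicle reads 1,000 dpm per microgram, treated wells should read about 700.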